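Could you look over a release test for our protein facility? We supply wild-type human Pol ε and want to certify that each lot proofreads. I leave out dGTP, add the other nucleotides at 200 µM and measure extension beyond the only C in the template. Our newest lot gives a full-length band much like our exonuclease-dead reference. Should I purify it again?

Keep the lot for now. Even healthy Pol ε readily crosses C, usually by adding A, so it can resemble your dead reference. Order a template with one A and leave out dTTP instead. Keep the other nucleotides at 200 µM, since low concentrations can hide the difference. Equalise polymerase activities, supply several hundred DNA molecules per enzyme and compare full-length product as a fraction of full-length plus stalled product. A proofreading lot should score below the reference. Reports vary between labs, so validate this test with a trusted lot first.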